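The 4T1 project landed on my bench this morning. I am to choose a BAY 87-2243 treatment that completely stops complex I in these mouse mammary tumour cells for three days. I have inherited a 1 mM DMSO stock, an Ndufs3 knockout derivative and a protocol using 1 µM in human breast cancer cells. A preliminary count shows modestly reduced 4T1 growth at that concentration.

That count is tempting, but growth can dip long before the enzyme is fully inhibited. I might need around twenty times the human dose. The evidence for a species effect is thin, so only titrating 4T1 will settle it.

I will span 0.1 to at least 20 µM. My stock would put 2% DMSO in the 20 µM wells, so I need to see whether 20 mM dissolves.

After basal readings I will add drug, oligomycin, an FCCP dose optimised beforehand, and rotenone/antimycin. I will subtract the final reading from each FCCP rate and express the remainder relative to vehicle. The first concentration near zero is my candidate, even if basal respiration vanishes earlier.

If it looks uncomfortably high, the knockout will decide. Both genotypes get 72 hours in high glucose with pyruvate and uridine, scored as 100 × (1 − treated fold growth / vehicle fold growth). I want essentially no inhibition in the knockout. Finally, I will permeabilise treated parental cells and confirm that succinate still supports ATP synthesis while pyruvate with malate does not.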